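**Class handout: estimating a remainder**

Drive a fully repressed T7 promoter ten times harder, and its leak above background grows roughly tenfold. Bacterial circuit models that give all repressed promoters the same baseline therefore promise too much silence. Why it leaks is unsettled, but the lesson travels: what escapes a block can scale with what lies behind it.

**Exercise**

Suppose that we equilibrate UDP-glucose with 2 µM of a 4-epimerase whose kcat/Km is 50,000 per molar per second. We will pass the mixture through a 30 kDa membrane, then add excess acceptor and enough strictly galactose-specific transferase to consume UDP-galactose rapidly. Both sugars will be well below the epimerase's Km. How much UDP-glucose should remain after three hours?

**Solution**

Answering "all of it" treats a barrier as perfect. When much activity lies upstream, a tiny escaping fraction can be ample. Here the membrane stands for the repressor, and epimerase concentration for the drive. Whatever passes will convert UDP-glucose into the true substrate, making the transferase seem to accept both.

The half-life can be as short as 0.69/((kcat/Km) × [epimerase]). An illustrative 0.5% carryover is 10 nM, giving about 23 minutes, so almost none might remain. The real fraction cannot be predicted from the cutoff.

Carryover has been inferred in only one system, but it means that ultrafiltration cannot be assumed to stop interconversion. Supply filtrate with fresh UDP-glucose and monitor epimerisation for the full three hours, changing the removal method if any occurs. Judge specificity from the products, which should be galactoside alone, and from UDP-glucose never exposed to epimerase, which should be left untouched.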